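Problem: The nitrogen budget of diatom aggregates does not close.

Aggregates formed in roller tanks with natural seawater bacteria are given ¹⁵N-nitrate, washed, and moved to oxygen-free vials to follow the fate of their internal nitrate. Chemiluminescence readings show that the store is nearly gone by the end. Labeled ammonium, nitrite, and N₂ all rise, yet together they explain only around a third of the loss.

**First determine how much of the starting store was actually ¹⁵N.** Take three or more freshly loaded, washed aggregates, or frozen time-zero ones from the affected batch. Extract them by repeated freezing and thawing, allow for nitrate in the accompanying water, and measure labeled and total nitrate in the same extracts to obtain f = labeled / total.

Nitrate stored before loading can outweigh the tracer taken up. Its disappearance registers by chemiluminescence, but its products carry no added label. With f near one third, even complete conversion would give this symptom.

**Recalculate each yield** as excess ¹⁵N formed / (f × total store decline), including the error in f. For gas, add excess ²⁹N₂ to double the excess ³⁰N₂. Keep all three products in the sum, since bacteria can make nitrite and N₂ major fates. If aggregates absorb nitrate during the run, track f over time.

**If no starting material survives,** present yields based on tracer enrichment as minimum values and show how they vary across plausible values of f. Treat unlabeled product as the leading explanation for the deficit.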